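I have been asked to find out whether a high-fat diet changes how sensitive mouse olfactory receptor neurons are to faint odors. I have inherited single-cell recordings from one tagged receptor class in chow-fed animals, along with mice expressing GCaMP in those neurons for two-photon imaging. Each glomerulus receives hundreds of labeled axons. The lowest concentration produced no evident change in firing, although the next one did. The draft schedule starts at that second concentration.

I want the lowest concentration back on the schedule. Dropping it assumes that imaging can only see what an electrode sees. But each recording sampled one noisy cell, while a glomerulus combines a large population on every presentation. Even the average of my inherited recordings contains fewer neurons than one image.

First, I will treat the null as an upper bound and use its confidence interval, together with the dose-response curve, to pick a plausible rate increase, Δr.

Second, I need the trial-to-trial standard deviation, σ. Until I extract it, I can use the Poisson estimate √(r/T). A baseline r of 4 Hz and a window T of one second would give 2 Hz.

Third, I will calculate d′ = Δr√N/σ. If Δr were 0.6 Hz, one cell would give 0.3, while N = 100 axons in my imaging plane would give 3. Since the next concentration clearly drives spikes, I expect a small, visible response. That figure is a ceiling, because breathing can correlate firing and the optics add noise. Direct evidence for the advantage is thin and comes from flies, so I will bracket the threshold on our olfactometer.

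Fourth, I will draw one region around the labeled terminals and average ΔF/F across repeats within each mouse. I will believe the signal if it beats solvent and climbs with concentration. Mitral or tufted cell responses would strengthen the case.

Finally, the diet question needs spike dose-response curves from both groups. Diet might alter terminal calcium without altering firing, or change firing while calcium looks the same. Neither a difference nor a match in the images will settle it. If the measurements disagree, I will consider presynaptic inhibition, synapse number and terminal calcium regulation before claiming that imaging uncovered a hidden change in the nose.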